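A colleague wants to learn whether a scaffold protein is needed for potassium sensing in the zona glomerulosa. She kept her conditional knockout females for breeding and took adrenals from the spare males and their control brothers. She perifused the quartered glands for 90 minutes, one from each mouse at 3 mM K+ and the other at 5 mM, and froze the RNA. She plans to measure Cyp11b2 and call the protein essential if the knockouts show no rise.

The experiment needs female knockouts and female littermate controls. In normal female fragments, this treatment approximately doubles Cyp11b2 mRNA. In normal male fragments, the expected ratio is already about one. A flat knockout would therefore say nothing about the protein, and matching flat results in both genotypes would not show that it is dispensable.

She should assay the frozen control samples, since the male pattern is not firmly established and could vary with strain. Unless those controls clearly respond, the male knockouts cannot answer her question about induction.

For the repeat, I recommend starting with about six females per genotype. She should feed them a diet below 0.02% potassium overnight, a customary step whose importance has never been isolated, and retain her paired glands and stimulus. For each mouse, she should subtract the reference-normalized Ct at 3 mM from that at 5 mM. Once control females show a drop of about one cycle, she can compare that drop between genotypes. The male data must stay separate, because pooling could hide about half of a real effect.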